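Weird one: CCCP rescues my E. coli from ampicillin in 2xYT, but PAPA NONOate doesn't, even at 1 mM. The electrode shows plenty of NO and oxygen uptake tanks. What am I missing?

My best bet is the medium: in 2xYT, your NO-treated cells probably keep enough proton motive force for ampicillin to kill them. CCCP collapses it, whereas NO mainly blocks the terminal oxidases. In rich broth, fermentation or alternative electron acceptors can maintain a potential, so wall synthesis can continue with little oxygen uptake.

Before adding more donor, try the same dose in MOPS minimal medium with 0.4% glucose alongside 2xYT. Succinate or glycerol, where growth depends on respiration, is a further option. Pregrow to exponential phase in each medium and give each its own ampicillin-only control, keeping CCCP as the positive control. Check membrane potential with 1 µM DiSC3(5) after 15 minutes of NO, against untreated and depolarised references for each medium, since partial depolarisation may protect little.

The other good candidate is that the effect ends too soon. PAPA NONOate has a half-life of about 15 minutes at 37 °C, and a shaken flask loses NO much faster than a closed electrode chamber.

To separate these, follow OD600 every 10 minutes without ampicillin in your actual assay flasks, comparing untreated, NO and CCCP cultures. Run ampicillin alongside and plate at 0, 30, 60, 120 and 180 minutes. Continued growth under NO points to the medium. If growth pauses and killing starts as it resumes, redose every 20 minutes or use the slower DPTA NONOate, with a spent-donor control.

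Should cells die despite a sustained arrest, match that arrest with chloramphenicol and plate an NO-only culture to check whether NO itself is killing them.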